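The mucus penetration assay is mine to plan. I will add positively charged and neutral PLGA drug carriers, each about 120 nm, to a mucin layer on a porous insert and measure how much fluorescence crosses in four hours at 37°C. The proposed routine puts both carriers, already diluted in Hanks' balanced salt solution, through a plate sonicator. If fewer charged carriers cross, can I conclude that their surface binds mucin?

Clumps could also be held back, and fluorescence alone won't tell me which happened. Nor does sonication guarantee single particles. Magsphere's aminated polystyrene beads of about 50 nm aggregate under cup-horn sonication in RPMI 1640 with 5% fetal bovine serum, although vortexing leaves them mostly single. That is no proof about PLGA in a plate sonicator, but the same behavior here would imitate mucin binding.

So I'll split each freshly diluted carrier between the vortexer and the sonicator, then measure straight away by dynamic light scattering. Salt solution alone gets both treatments too. My target is a dominant peak around 120 nm, with a polydispersity index, the width of the distribution, near or below 0.2.

If neither portion qualifies, I'll revisit the stock, buffer and concentration. Otherwise I'll verify separate particles by electron microscopy and size them again after four warm hours, so that I can allow for drift. I'll vortex any carrier that disperses well that way, and reserve sonication for one that it demonstrably helps.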